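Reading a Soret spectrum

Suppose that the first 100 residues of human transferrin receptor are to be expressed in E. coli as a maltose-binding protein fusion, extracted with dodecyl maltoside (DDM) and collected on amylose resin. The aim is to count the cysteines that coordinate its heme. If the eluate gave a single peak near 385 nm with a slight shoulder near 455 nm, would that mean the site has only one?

Purify one membrane batch two ways before counting ligands. Solubilize half in 1% fresh Triton X-100, continuing at 0.1%, and half in 2% DDM, continuing at 0.2%. Scan both without imidazole against matching buffers. This fragment gives the 385 nm peak under the DDM recipe, probably through loss of one cysteine ligand, yet under the Triton recipe it shows the two-thiolate split band near 370 and 450 nm. Neither establishes coordination in native membranes. If only one recipe reproducibly gives you the split, compare wild type and cysteine mutants using that detergent at those concentrations, and report both wild-type spectra.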